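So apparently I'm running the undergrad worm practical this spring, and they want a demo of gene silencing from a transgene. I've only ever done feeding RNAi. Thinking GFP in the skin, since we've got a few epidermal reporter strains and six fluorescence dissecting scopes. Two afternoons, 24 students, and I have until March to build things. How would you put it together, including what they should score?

I'd build a strain carrying an epidermal GFP hairpin on an extrachromosomal array with a red pharyngeal marker. Each plate then holds silenced carriers and bright noncarrier siblings, giving students a built-in control. Choose your brightest integrated hypodermal reporter, ideally without seam expression, because a hypodermal hairpin can leave the seam bright despite systemic RNAi and make good silencing look partial. Check now that it dims on GFP feeding RNAi and is easy to score on the teaching scopes. If they lack red filters, use rol-6 as the marker.

Request an existing plasmid if you can. Otherwise, clone about 400 to 500 bases of your reporter's own GFP as an inverted repeat around an intron, under the dpy-7syn1 promoter, in a recombination-deficient strain. This variant avoids native dpy-7's weak activity in dividing seam cells. GFP variants can differ enough in codon usage to escape silencing. Inject about 30 worms with 20 ng/µl hairpin, 2 ng/µl myo-2 mCherry and carrier DNA to 100 ng/µl. Make an unrelated hairpin line too. Allow two months, choose a strongly silenced line with roughly 50% transmission, and freeze it. If you don't inject, outsource that step.

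Run twelve pairs, two per scope, ideally with the afternoons three days apart. On the first, students learn to recognize bright and silenced animals, then put gravid reporter adults on GFP and empty-vector feeding plates at 20°C. On the second, they score those progeny alongside coded hairpin and control plates, which you've staged to L4 by timed egg lays from carriers.

Have each pair score 30 animals per plate as bright, patchy or dark, recording green before checking the marker to limit bias. Pool the counts and compare the fraction silenced in carriers and noncarriers. Patchy animals make a good discussion of mosaicism. If your reporter also labels the seam, score it separately, since seam cells that stay green illustrate promoter specificity. Spread varies between constructs and labs, so check your line before writing the answer key.

Provide reference photos and nonfluorescent worms, because students will mistake gut autofluorescence for GFP, and chill the plates briefly to slow the animals. Rehearse the whole thing in February. If the lines aren't ready, the feeding experiment still makes a complete practical on gene silencing.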